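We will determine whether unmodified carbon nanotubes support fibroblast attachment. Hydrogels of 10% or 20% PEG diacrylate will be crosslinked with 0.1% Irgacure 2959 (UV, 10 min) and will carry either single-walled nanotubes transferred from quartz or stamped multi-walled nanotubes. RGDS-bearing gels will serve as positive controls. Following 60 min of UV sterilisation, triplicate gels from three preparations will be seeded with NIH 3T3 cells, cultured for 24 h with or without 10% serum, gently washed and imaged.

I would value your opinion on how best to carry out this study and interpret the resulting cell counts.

Let's start with what a count measures: cells that remain after washing and that we can see. If the nanotubes did nothing, could the gel itself hold them? It would have to retain a substantial fraction of the number found on nanotubes to mislead us. Hydrated PEG diacrylate at 10% or 20% adsorbs little protein, even in serum, so we would expect only a few round cells or loose clumps. A well-spread population is very unlikely to come from PEG alone, and nanotube-free regions or a bare gel will give us that baseline.

Next, we should ask what the cells actually grip. Nanotubes adsorb serum proteins, including vitronectin and fibronectin, and over 24 h fibroblasts also secrete their own matrix. That still counts as nanotubes supporting attachment, but even the serum-free condition cannot demonstrate direct binding to carbon. Serum also permits roughly one division in that time and improves survival, so a twofold higher count with serum need not mean better attachment.

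Could we miss cells that are there? A sparse single-walled layer should be nearly transparent, whereas a thick multi-walled stamp may obscure cells in transmitted light. This matters only if the deposit is visibly dark, in which case we can count stained nuclei from the cell side.

We can therefore run the study essentially as planned. We should soak out residual initiator, keep the gels hydrated during sterilisation, rinse serum from cells destined for serum-free wells, and seed and wash identically. Then we report cells per unit of nanotube-covered area and the fraction spread, against bare PEG and RGDS at the same gel concentration and serum condition. Counts well above bare PEG mean that the nanotubes support attachment without deliberate functionalisation. Attachment only in serum suggests a need for supplied proteins, provided that the serum-free RGDS gels retain healthy cells.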